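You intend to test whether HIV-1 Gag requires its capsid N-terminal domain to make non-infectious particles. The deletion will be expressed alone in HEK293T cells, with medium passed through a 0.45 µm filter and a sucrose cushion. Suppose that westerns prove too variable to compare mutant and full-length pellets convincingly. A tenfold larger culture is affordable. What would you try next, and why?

Model answer. Scaling up for a stained gel might improve precision, but would still equate all recovered material with one product. Such totals run high whenever something else contributes. Polyamine coatings on nanotubes, for instance, are overestimated from weight lost on heating, probably because the tubes burn along with them.

Here, Gag shed on membrane fragments would be booked as particles, just as tube carbon is booked as polymer. A convincing band could wrongly establish that the domain is dispensable.

Indeed, this mutant can give a Coomassie-visible band while making no recognisable particles. Shedding is the probable explanation, though unproven.

I would therefore turn to electron microscopy, sectioning mutant, full-length and empty-vector cells fixed at about 48 hours in independent transfections. Budding and free shells of roughly 100 nm would support assembly, whereas broad dense patches alone would suggest failure. If a band persisted without visible shells, I would also image the pellet, since sections can miss rare particles.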